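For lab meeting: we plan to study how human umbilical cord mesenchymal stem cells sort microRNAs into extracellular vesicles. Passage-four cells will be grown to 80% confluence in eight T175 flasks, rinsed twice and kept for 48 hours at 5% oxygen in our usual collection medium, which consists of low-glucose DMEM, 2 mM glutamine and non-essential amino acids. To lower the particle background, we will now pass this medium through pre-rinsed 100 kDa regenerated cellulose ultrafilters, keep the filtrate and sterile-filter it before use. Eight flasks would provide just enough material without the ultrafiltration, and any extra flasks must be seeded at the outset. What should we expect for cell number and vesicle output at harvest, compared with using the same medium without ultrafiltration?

The natural worry is that ultrafiltration will strip out something the cells need, leaving fewer cells and too few vesicles. That could happen with medium containing serum or platelet lysate, where a 100 kDa membrane removes lipoproteins, large proteins and the growth factors bound to them.

Your collection medium contains none of those. Glucose, salts, vitamins, glutamine and the other amino acids are all far below the cutoff and pass through with the water. The cells face the same 48 hours without protein at 5% oxygen either way, so any slowing of growth, glucose depletion or stress-driven change in secretion should be shared.

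Could the filter itself alter the medium? Regenerated cellulose binds little of these nutrients, and pre-rinsing deals with the glycerol used to preserve such membranes. Some carbon dioxide may escape during handling and raise the pH, but this reverses in the incubator. Your final sterile filtration covers microbes picked up along the way.

Could removing particles change the balance between vesicle release and reuptake, or increase losses to plastic? That would require the original medium to supply competing vesicles or carrier protein, and it supplies neither. The vesicles and protein that accumulate come from the cells, or from residual growth medium that survives the two rinses, and filtering the fresh medium affects neither source.

For the same reason, the background may fall only slightly, because this medium should contain few particles to begin with. If it does carry some dust or precipitate, your total particle count could drop without any loss of cell-derived vesicles or their microRNA.

You should expect essentially the same cell number and vesicle output as without ultrafiltration, within ordinary variation between cultures. I am highly confident of this because the recipe contains nothing the membrane is designed to retain. Your margin remains as tight as it was, but the new step gives you no reason to seed more, so go ahead with eight flasks.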